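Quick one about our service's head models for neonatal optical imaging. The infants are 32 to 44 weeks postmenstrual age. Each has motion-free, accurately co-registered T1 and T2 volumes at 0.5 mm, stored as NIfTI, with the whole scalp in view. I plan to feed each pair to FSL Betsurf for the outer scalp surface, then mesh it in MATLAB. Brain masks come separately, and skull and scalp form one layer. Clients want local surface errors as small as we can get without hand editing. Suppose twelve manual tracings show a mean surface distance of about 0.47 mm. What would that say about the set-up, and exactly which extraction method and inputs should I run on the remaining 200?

With 0.5 mm voxels, we could easily call 0.47 mm the resolution limit and move on. But that is an average of nearly a whole voxel at one of the sharpest boundaries in the image. Tracing variability contributes something, yet the same mean could hide close agreement over the crown and errors of a millimetre or two elsewhere. Those local errors are what our clients care about.

We can dismiss motion, misregistration and cropping from what we know of the scans, which leaves the method. Betsurf searches outward from a brain mesh along intensity profiles and fits smooth surfaces, using assumptions suited to adult heads. Our infants have very thin coverings and often moulded heads, so it risks rounding off real shape. Its main attraction is separating skull from scalp using both contrasts, and we don't need that separation.

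All we need is the boundary between head and air, which a threshold can follow voxel by voxel. On T1, subcutaneous fat gives a bright rim close to the skin. On T2, very bright fluid and brain can pull an automatic threshold above the scalp signal, so including it offers little. Dark skull will leave internal gaps, but adding the brain mask and filling deals with those. Uneven coil sensitivity matters more, because it could break the thin rim in our youngest infants, so we should correct it first.

We should read 0.47 mm as a sound set-up with probably avoidable Betsurf error. For the remaining 200, run Otsu thresholding on the bias-corrected T1 alone, add the brain mask, close small gaps, fill holes and keep the largest component, then mesh with minimal smoothing. I'm fairly confident this will reduce local errors, though the mean alone cannot tell us by how much.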